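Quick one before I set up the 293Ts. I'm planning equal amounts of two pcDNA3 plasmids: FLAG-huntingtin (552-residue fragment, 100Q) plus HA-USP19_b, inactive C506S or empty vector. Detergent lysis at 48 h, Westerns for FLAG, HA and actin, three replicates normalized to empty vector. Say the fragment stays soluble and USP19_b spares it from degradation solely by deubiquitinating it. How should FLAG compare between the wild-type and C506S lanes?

USP19 uses its catalytic cysteine to remove ubiquitin, so C506S should still be expressed but cannot rescue a substrate that way. Overexpression can shift the output of a co-transfected plasmid generally, for example by competing for transcription and translation. However, these two constructs share a promoter and dose and differ by one residue, so that burden should be about equal in the lanes you're comparing.

Under your assumptions, FLAG should be stronger with wild-type USP19_b than with C506S, which should sit near the empty-vector level. Comparable HA and actin bands will confirm matched enzyme expression and loading. The size of the increase depends on how quickly the fragment normally turns over.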